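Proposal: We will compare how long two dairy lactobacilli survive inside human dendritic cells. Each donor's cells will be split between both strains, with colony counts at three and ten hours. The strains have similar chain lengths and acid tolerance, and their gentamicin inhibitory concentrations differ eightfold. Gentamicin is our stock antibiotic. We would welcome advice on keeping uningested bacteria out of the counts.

Review: Donor variation is the obvious concern, but testing both strains on every donor takes care of it.

I am more interested in the need to suppress bacteria on one side of a living membrane while leaving those on the other side untouched. Cells continually drink their surroundings, so an agent that is largely excluded for an hour may build up inside over an afternoon. Whichever occupant tolerates it least then suffers most.

If you leave gentamicin on until harvest, your more susceptible lactobacillus could lose extra colonies, and you would credit the dendritic cells with clearing it faster. In mouse macrophages, even a kanamycin dose that barely kills in medium can create a false survival difference over seven hours, probably through such uptake. For your cells and drug this is only a suspicion, particularly as lactobacilli stay in phagosomes.

Please specify a short kill followed by antibiotic-free culture. Find the lowest gentamicin dose that kills both strains completely in your medium within two hours. Apply it after one hour of uptake, then wash three times, lyse the baseline wells, and give the rest warm medium without any antibiotic. Plate supernatants after washing, midway and before harvest, to confirm that bacteria outside remain few relative to the lysate count. In the pilot, add matching wells kept in low gentamicin. A gap that appears only there, with the susceptible strain doing worse, should not be reported as a survival difference.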